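Who else gets through a gate? I've been reading about innate lymphoid cells, often counted as cells that carry a Rorc reporter but lack the T cell receptor. T cells share the reporter and can turn down their receptor, so they can make up much of the count. Any identity rule can admit cells that it was never tested against, and their properties then go under the wrong name.

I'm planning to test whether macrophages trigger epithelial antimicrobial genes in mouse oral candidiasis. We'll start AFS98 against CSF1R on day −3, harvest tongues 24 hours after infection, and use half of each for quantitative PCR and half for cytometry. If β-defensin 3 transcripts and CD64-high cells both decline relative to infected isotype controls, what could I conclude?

My identity rule is CD64, imported from other organs, and my counterpart to the hidden T cell is the Langerin⁺ dendritic cell. In the tongue it is CD64-high, although it expresses the dendritic cell factor Zbtb46. I could end up attributing defensin induction to macrophages that I had scarcely removed.

In fact, four days of blockade here takes out most Langerin⁺ cells and leaves Langerin⁻ macrophage-like numbers roughly intact, for reasons unknown. I'll therefore count CD11c⁺MHCII⁺ subsets by Langerin and CD11b, with beads, and stain epithelial sheets from extra mice. If only Langerin⁺ cells drop, I'll call their loss the leading explanation, while allowing that blockade might change how the survivors behave.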